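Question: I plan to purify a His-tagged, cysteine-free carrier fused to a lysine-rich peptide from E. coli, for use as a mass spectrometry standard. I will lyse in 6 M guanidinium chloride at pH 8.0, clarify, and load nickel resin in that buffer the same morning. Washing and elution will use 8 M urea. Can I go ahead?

Best answer: Capture through a single site invites the question of whether anything covers it. Nerve terminals containing alpha-synuclein can look empty to one antibody, possibly because aggregation buries its target. Under native conditions, cationic fusions can also bind nickel poorly, perhaps because their tags are concealed, and overnight sarkosyl treatment helps.

Such concealment needs a fold, an aggregate or a bound partner. Your guanidinium disrupts these and remains present during binding, and your protein has no cysteines to tie it to anything.

So proceed with the ordinary denaturing method. Mix until the cells are thoroughly lysed, clarify, load, wash and elute as planned. Then desalt for the spectrometer. You need no added detergent or overnight wait.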